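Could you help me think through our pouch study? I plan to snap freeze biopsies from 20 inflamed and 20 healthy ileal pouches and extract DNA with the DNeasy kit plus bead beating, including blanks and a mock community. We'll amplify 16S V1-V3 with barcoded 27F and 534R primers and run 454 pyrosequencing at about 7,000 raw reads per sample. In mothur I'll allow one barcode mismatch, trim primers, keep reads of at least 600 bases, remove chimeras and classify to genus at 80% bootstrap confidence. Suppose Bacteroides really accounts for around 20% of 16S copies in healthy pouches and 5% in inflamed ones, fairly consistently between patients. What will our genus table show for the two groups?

Let's start with depth, since filtering could leave you short of reads. Even losing 40% of 7,000 leaves about 4,200 per sample, giving roughly 840 Bacteroides reads at 20% and 210 at 5%. You would have to fall to around a hundred reads before sampling noise seriously blurred that contrast, so ordinary quality losses are harmless.

Now compare the product's length with your cutoff. Primers 27F and 534R span roughly 500 to 530 bases, leaving about 460 to 500 after trimming. Variation between gut taxa amounts to tens of bases, while you need at least another hundred to reach 600. Longer-read 454 chemistry cannot help, because the read ends where the amplicon does. Anything passing would mostly be concatemers, other artefacts or off-target products such as human DNA.

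As written, your genus table will be empty or nearly so for both groups, and the mock community will vanish too. Set the minimum to about 400 bases, or 250 to 300 if quality trimming shortens the reads, and check it against the mock's length distribution. No resequencing is needed. You should then see Bacteroides at roughly 20% versus 5%, subject to extraction and primer bias.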